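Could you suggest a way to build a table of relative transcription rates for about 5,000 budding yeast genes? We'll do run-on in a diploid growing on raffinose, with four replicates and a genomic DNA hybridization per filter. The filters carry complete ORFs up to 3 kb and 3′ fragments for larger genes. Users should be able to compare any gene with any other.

Comparing any gene with any other means trusting one scale across very unlike subjects. That fails if some unrelated characteristic also moves the reading. Gait tests can misrank mice with spinal injuries in this way, probably because pain shortens their stride much as weakness does. Swimming, which unloads the paws, provides a second opinion.

For you, the unrelated characteristic is ORF length, and the second opinion is Pol II ChIP, which has no run-on labeling step. Run-on slopes downward with length more than ChIP does, even once divided by genomic DNA. If you mend only the visible break at 3 kb, your table will still overstate short genes relative to long ones.

Treat the extra slope as artifact. Get coding-region ChIP in raffinose, ideally on the same probes. Divide run-on by genomic DNA, normalize and average, without dividing by length. Standardize the log2 values of both assays, recording the run-on mean and SD. Separately for complete ORFs and 3′ fragments, fit lowess length curves with a 20% span, widening it if they are noisy. With bias equal to the run-on curve minus the ChIP curve, compute (run-on z − bias) × SD + mean, and back-transform that for your table.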